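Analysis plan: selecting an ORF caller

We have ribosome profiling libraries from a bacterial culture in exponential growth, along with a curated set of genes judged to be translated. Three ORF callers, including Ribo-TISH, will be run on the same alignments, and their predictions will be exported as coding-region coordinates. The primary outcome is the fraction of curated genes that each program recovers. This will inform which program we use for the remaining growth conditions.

A gene will count as recovered only if a single same-strand prediction covers at least 70% of it, and the gene covers at least 70% of that prediction. We will not accept a shared stop codon alone, because Ribo-TISH often reports short fragments inside bacterial genes, and even a tiny in-frame fragment ends at its gene's stop. Scoring will be repeated at 1% and 90% reciprocal overlap, with all three values reported. If sensitivity falls steeply, we will inspect genes passing only the loose threshold in a genome browser for truncated calls.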